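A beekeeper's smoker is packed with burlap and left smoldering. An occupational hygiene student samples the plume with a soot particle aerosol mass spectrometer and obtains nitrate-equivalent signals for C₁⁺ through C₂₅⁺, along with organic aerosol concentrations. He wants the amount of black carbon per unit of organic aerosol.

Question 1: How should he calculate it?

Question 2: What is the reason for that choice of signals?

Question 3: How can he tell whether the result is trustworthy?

Answer 1: Keep only C₁⁺–C₄⁺. Divide their sum by collection efficiency times the relative ionization efficiency for those ions, and then by concurrent laser-on organic aerosol.

Answer 2: When fuel smolders, heavier clusters may account for around nine tenths of the carbon cluster signal, most likely because the laser chars organics. Counting them overstates soot, and ending at C₅⁺ still admits the biggest contributor.

Answer 3: He should compare his ratio with thermal-optical elemental carbon divided by 1.8 times organic carbon. The rule rests on slim evidence, and burlap may behave differently.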